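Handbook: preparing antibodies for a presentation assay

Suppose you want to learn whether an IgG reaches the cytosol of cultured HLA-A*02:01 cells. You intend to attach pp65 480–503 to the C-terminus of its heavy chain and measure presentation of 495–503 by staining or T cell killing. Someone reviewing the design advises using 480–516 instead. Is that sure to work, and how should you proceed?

Yes. For this epitope, allele and attachment site, the change is an established way to make presentation depend on cytosolic delivery. Without it, the fusion loads MHC-I from outside. It stains cells at 4 °C and provokes killing even when the receptor is absent or the antibody cannot leave endosomes. Some of its signal may reflect delivery, but the signal alone cannot tell you so. Nobody has settled whether whole fusion or clipped pieces do the loading, and the remedy holds in either case.

1. Clone residues 480–516. The 13 native residues after the epitope eliminate the background while preserving killing comparable to that from free minimal peptide.
2. Resist shortening the insert. Tails under about seven residues yield no display even at 37 °C, whereas 13–16 give the best killing. Retain the 15 upstream residues as well. That length is not a proven optimum, but the bare epitope attached straight to the linker is not displayed.
3. If you change the epitope, allele or carrier, begin with 13 native tail residues and test for outside loading. Hold HLA-matched cells at 4 °C for 3 hours with 4 µM fusion, carrier alone or minimal peptide. Stain for peptide–MHC in the cold to keep uptake suppressed.
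4. Read the peptide control first, and troubleshoot if it is negative. If the fusion stains above the carrier, it is loading externally, so revise the tail.
5. If staining is clean, compare the fusion with an escape-deficient version at 37 °C, at your working dose and with your intended readout. This matters because T cells can sense loading too slight to stain.
6. Redesign if both respond, and examine delivery and processing if neither does. When only the escape-competent fusion gives a signal, adopt it for the assay.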